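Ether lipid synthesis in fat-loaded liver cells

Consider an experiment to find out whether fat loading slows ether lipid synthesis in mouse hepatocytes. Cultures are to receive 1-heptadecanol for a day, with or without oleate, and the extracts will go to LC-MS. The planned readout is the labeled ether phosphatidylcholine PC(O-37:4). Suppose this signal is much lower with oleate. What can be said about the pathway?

A quick report of "synthesis inhibited" would assign to the whole pathway a change seen in one class. In wild-type HeLa cells, palmitate cuts labeled ether PC markedly, yet labeled ether phosphatidylethanolamine (PE) declines only slightly. In HeLa cells lacking HSD17B4, it returns labeled ether PE almost to normal without moving labeled ether PC. Thus PC by itself demonstrates neither inhibition nor a failed rescue, and a sum of the classes obscures what each did.

That behavior is established for palmitate in HeLa cells and may not carry over to oleate in hepatocytes, so measure PE(O-39:7) alongside PC(O-37:4). Divide each signal by an internal standard of the same class and by protein, then subtract the corresponding value from vehicle-treated cultures given no heptadecanol. In wild-type hepatocytes, calculate each marker's fold change with oleate. If the two differ by more than replicate scatter, neither can substitute for the other.

Present the classes separately whenever fatty acid is supplied or a rescue is tested. Describe recovery confined to PE as rescue of ether PE, and a fall confined to PC as reduced labeling of ether PC.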